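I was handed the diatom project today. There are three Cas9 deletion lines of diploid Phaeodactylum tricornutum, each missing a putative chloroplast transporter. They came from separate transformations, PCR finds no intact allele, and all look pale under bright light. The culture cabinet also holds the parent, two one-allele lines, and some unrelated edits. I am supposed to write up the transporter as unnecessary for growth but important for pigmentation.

What does their agreement actually tell me? The parent is heterozygous, and I only see cells that survived editing. If survival required losing one haplotype over a long region, all three would have undergone loss of heterozygosity (LOH). The paleness might then come from newly homozygous variants, and my PCR would look identical.

So I need genomes from the parent, all nulls, and the other edited lines before writing either claim. I'll take the parent's heterozygous sites and trace alternate/total reads along every chromosome, watching for 0.5 turning into runs of 0 or 1, including short ones beside the gene. Twice the 500-base window depth over median nuclear depth will tell me whether copies were also lost.

If the other edits have as much LOH, I'll suspect our handling. If only nulls have it and keep the same haplotype, I'll tentatively suspect selection.

Unchanged backgrounds would let me say dispensable under these conditions. Large tracts in all three would mean I need matched add-backs for pigmentation and, separately, a shutoff in verified heterozygous cells for essentiality, with survivors sequenced.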